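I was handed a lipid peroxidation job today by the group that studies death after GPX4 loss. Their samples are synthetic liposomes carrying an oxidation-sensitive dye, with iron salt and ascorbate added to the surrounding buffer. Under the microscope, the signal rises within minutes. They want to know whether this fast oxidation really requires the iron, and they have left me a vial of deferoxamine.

Most people would try deferoxamine first, so I ask whether it can reach the iron. After rapid, light-driven GPX4 degradation in cells, its poor entry can leave triggered cells unprotected despite hours of preincubation. There I would use permeable 2,2′-bipyridyl at 100 µM, checking both chelators because reports are mixed.

This iron is in the buffer, with no membrane shielding it. I will use deferoxamine in excess over iron, add it before the ascorbate, and compare oxidation curves with vehicle and no-added-iron controls.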